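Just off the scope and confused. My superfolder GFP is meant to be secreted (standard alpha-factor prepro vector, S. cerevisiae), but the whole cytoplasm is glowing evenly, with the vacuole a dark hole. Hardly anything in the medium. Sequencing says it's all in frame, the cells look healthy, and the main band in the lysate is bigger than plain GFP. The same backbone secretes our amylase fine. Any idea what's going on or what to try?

Your sfGFP is most likely folding in the cytosol before it can enter the ER. The alpha-factor leader directs translocation after translation, so its cargo has to stay unfolded, and superfolder folds too quickly and stably to thread through the channel. That explains the even glow and the larger band, since an uncleaved leader adds about 9 kDa. Your amylase presumably stays unfolded long enough to get through.

I'd replace the whole leader, including the pro region, Kex2 site and spacer, with the Ost1 signal sequence fused directly to GFP, preserving the signal peptidase site. Ost1 drives translocation during translation, so GFP has no chance to fold outside the ER. The pro region mainly helps this GFP enter the ER, so it's no longer needed, and in S. cerevisiae keeping it tends to increase losses to the vacuole. Leader rankings vary between labs, proteins and hosts, so check by also building Ost1 with the pro region and Kex2 site. With your current leader, a stronger promoter or longer expression would mostly give you brighter cytoplasm.

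If you want confirmation while cloning, treat some lysate with Endo H and blot it. The pro region has three N-glycosylation sites, so a band near 36 kDa that doesn't shift fits a precursor that never entered the ER. A downward shift would mean that some got in and stalled before Kex2 cleavage, although an ER holdup should show as rings around the nucleus and cell edge.

Compare three or four transformants of each design with the old construct, blotting equal culture equivalents of cells and medium after about 24 and 48 hours. Success should look like dimmer cells and a band near 27 kDa in the medium. Buffer the medium to about pH 6.5 and bring samples to pH 8 before reading fluorescence, because yeast cultures get acidic enough to quench GFP. Use synthetic medium if you can, as YPD has a high background.

If the vacuole lights up after the swap, try a vps10 deletion strain, since that receptor diverts some GFP there. Removing just its domain 1 also works and largely preserves hydrolase sorting. Some ER signal is fine, but if it's bright and secretion stays poor, lower expression and grow at 20 to 25 °C. Should cytosolic fluorescence persist, try the Kar2 signal sequence.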